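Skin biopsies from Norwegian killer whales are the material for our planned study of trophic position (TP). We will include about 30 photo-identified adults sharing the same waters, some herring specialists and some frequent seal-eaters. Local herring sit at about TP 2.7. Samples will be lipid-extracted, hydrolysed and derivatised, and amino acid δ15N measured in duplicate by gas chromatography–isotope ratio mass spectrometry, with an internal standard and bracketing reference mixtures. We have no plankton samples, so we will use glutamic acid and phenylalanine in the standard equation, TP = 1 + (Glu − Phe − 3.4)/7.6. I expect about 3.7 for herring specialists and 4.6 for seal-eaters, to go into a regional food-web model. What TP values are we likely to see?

I'll start with the missing plankton. Phenylalanine carries the baseline signal and the whales share the same waters, so that seems manageable. Duplicates and standards should cover analytical error, and even 1‰ in Glu − Phe is only 0.13 TP. Skin integrates diet over weeks to months, so seal-eaters that also take herring could fall below 4.6, but that wouldn't affect the specialists.

The divisor affects both groups. The equation assumes that every trophic step widens Glu − Phe by 7.6‰, so TP 3.7 requires about 23.9‰ and TP 4.6 about 30.8‰. Should a whale add that much? Glutamate enrichment depends on how nitrogen is processed and excreted. The standard value suits ammonia-excreting consumers low in the food web. Whales and seals excrete urea and eat protein closely matching their needs, and I expect both features to reduce enrichment.

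If herring follow the equation, TP 2.7 puts them at 3.4 + 1.7 × 7.6, or 16.3‰. Taking an illustrative 2–4‰ per mammalian step, specialists reach roughly 18–20‰, which reads as TP 3.0–3.2. Seal-eaters, 1.9 such steps above herring, reach about 20–24‰, or TP 3.2–3.7. Both could be lower still if enrichment is also reduced in herring.

That bias is systematic, so thirty animals won't average it away, and plankton samples wouldn't fix it. It also compresses the gap between groups, because the extra step is itself a mammal.

I therefore expect apparent values near 3 for herring specialists and around 3.2–3.7 for seal-eaters, possibly lower and overlapping, even if the true positions are 3.7 and 4.6. I would run the biopsies but keep standard-equation values out of the food-web model. Instead, I would measure local herring the same way, estimate the mammalian step from the specialist-minus-herring difference, and use that to calculate the seal-eaters' TP with its uncertainty, treating the specialists' 3.7 as a diet-based anchor.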